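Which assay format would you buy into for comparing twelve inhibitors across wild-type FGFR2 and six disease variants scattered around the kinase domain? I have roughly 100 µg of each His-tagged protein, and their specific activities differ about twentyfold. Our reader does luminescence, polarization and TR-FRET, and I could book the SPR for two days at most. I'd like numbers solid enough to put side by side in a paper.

I'd buy a TR-FRET tracer displacement assay, such as LanthaScreen with europium anti-His antibody. It measures binding, so the twentyfold activity spread doesn't matter, and 100 µg is ample.

Start with 5 nM kinase and 2 nM antibody in 15 µL. Measure tracer Kd for all seven proteins first, since mutations can shift it. Then run eleven-point, threefold inhibitor dilutions with tracer near each Kd, in three independent experiments, and report Ki. Read at one and three hours to check equilibration. Subnanomolar binders need less kinase, and covalent inhibitors need kinetics.

If a variant won't bind tracer, or you have allosteric compounds, use ADP-Glo throughout, with ATP at each Km and enzyme adjusted to about 10% conversion. Save SPR for confirming two or three key shifts.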